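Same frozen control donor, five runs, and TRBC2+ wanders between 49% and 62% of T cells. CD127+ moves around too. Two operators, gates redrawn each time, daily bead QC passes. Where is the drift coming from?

Redrawn gates are the likeliest source, especially as CD127 has no clean boundary. Have one person reanalyze all five files with one template. If the spread collapses, lock that template and anchor it with fluorescence-minus-one controls.

If it persists, suspect staining or compensation, which bead QC does not check. Compare positive-to-negative separation by run and operator, then standardize cell number, antibody lot, staining order and time, with fresh compensation controls. Some TRBC2 clones, including SAM.2, can leave dim positives among the negatives, making counts low and gate-sensitive. This varies between labs, so check by co-staining TRBC1: the two should total nearly 100% of alpha/beta T cells. If they fall short despite clean TRBC1 peaks, try another TRBC2 reagent.

Thaw handling comes next, particularly for CD127. See whether it tracks viability or rest time, and fix both the thaw procedure and the rest period.

Still unexplained? Have both operators stain one split vial on the same day, then swap files to separate handling from gating.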